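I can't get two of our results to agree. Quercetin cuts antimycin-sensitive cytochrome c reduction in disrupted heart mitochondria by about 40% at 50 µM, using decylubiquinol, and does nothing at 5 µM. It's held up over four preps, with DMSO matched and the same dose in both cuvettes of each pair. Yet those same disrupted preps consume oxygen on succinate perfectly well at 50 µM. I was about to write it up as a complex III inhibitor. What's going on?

I'd suspect assay interference first, so hold off on the write-up. Quercetin reduces cytochrome c directly and may also carry electrons to it from the quinol. Matching the dose in both cuvettes only corrects a background that runs equally fast with the enzyme working or blocked. A side reaction competing for substrate can break that assumption, and would do so in every prep.

The quickest check is in your existing traces. Plot the total rate, antimycin rate and their difference against dose in the same units, with confidence intervals for changes from each prep's vehicle. A falling total with stable background supports inhibition. If the total holds while the background rises, report that as suggesting nonspecific electron transfer. If both move, both may contribute.

If the background rose, test 50 µM quercetin without mitochondria against cytochrome c, decylubiquinol and both, though a negative result won't exclude a bypass that needs membranes. Check starting absorbances against a dithionite-reduced sample too. If much acceptor was already reduced, repeat with twice the cytochrome c, adding quercetin last and fitting only the earliest slope. Inhibition that shrinks points to an artifact.

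The other good possibility is real but partial inhibition. Complex III has spare capacity during succinate oxidation, which is usually limited by complex II, so losing 40% may barely change oxygen uptake.

To test that, titrate antimycin in both assays. If a dose that removes 40% of complex III activity also slows respiration, quercetin isn't doing the same thing. If respiration holds, spare capacity remains plausible, so measure oxygen uptake on duroquinol, which bypasses complex II, with and without antimycin. A lower total with stable background there, and complex IV unaffected, would support calling quercetin a weak complex III inhibitor.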